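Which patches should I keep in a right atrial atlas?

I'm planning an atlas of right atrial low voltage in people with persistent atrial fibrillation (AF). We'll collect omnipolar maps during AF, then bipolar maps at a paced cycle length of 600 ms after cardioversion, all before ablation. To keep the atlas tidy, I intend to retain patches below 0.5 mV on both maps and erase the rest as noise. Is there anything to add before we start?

Add a bipolar map at 250 ms before you erase anything. In the left atrium, around nine out of ten AF patches that vanish at 600 ms come back at the faster rate. That isn't established on the right side, but it is good reason to check your supposed noise.

Use one catheter, one set of settings and one pacing site for both paced maps. Keep only beats with 1:1 capture, and choose your overlap rule first. Patches low at 600 ms are fixed, those low only at 250 ms are functional, and those normal at both are unconfirmed.

In your first few patients, also pick control sites that were normal in AF and match the vanished patches in voltage at 600 ms. If mainly the patches turn low at 250 ms, keep the categories. If the controls drop just as much, suspect a general rate effect and revisit your threshold. If the patches stay normal, check contact, registration and another pacing direction.

Give each category its own atlas layer, and caption the functional layer "rate-dependent" rather than "fibrosis".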